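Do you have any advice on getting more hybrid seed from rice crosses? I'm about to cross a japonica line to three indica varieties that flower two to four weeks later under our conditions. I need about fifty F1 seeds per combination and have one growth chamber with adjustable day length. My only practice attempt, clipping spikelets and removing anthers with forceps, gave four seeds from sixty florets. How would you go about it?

I'd synchronise flowering first, then practise emasculation.

1. Sow the japonica four or five times, ten days apart, starting with the indicas. If they're photoperiod sensitive, give them ten-hour days from five weeks old.
2. Use japonica as the female, choosing half-emerged panicles and keeping 25 to 30 nearly mature spikelets.
3. Late in the afternoon, clip off each spikelet's top third, remove all six anthers by gentle suction to spare the stigma, and bag.
4. Pollinate late next morning with actively shedding panicles, since pollen dies within minutes. Repeat the following day.
5. Rebag and keep plants humid, near 28°C.

At 25% set, eight panicles per combination should do. Leave one extra unpollinated to check selfing, and confirm F1s with a marker. If set stays poor, try emasculating in 43°C water for five minutes.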